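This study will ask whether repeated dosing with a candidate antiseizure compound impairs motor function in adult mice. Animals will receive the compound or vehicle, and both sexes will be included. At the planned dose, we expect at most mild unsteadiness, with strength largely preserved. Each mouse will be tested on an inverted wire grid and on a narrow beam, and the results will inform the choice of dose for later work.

Rationale. Similar hang times will not be accepted as evidence of normal function. Ataxic woozy (Sil1 mutant) mice at 16 weeks hang about as long as heterozygous controls, yet pause more. With sexes pooled, the controls release their hindlimbs roughly twenty times as often, so scoring releases as errors ranks the healthy group lower. Drug-induced unsteadiness is a different setting, and we will check whether the pattern applies.

Recording. Trials will be filmed to a 120 s cutoff and scored by an observer blind to treatment. Latency and the number of mice reaching the cutoff will be recorded.

Releases. A release will be counted when the hindpaws leave the grid while the forepaws hold. Releases will be excluded from every error total. Missed grasps and grip loss leading straight to a fall will be tallied separately.

Immobility. Episodes will be counted and their durations summed. Because woozy pauses average a little under 3 s, a 3 s threshold could discard many events. We will try 1 s first and fix the minimum after examining coded pilot videos.

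Adjustment. If hang times differ, each animal's counts and immobile time will be divided by its time spent hanging.

Validation. More releases will provisionally indicate better function and more immobility worse, although releases may also reflect exploration. Within each treatment group, we will calculate Spearman correlations of both measures with beam missteps. A negative correlation for releases and a positive one for immobility will support this reading, while opposite trends will argue against it. Should the compound cause marked weakness, dangling may indicate impairment and latency may be the better measure.

Decision. Latency, immobility and releases will be reported separately. If the beam results support our reading, fewer releases and more immobility in treated mice will count as evidence of motor impairment at this dose, even when both groups hang to the cutoff.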